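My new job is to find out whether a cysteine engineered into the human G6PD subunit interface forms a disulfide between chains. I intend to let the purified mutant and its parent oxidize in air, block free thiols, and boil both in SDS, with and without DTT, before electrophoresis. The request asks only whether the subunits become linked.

A disulfide produces a dimer band by holding two chains together after boiling unfolds them. G6PD dimers mislead when unboiled samples are used to judge enzyme health, since some severe variants persist as a slow dimer. Not every lab sees that, so it would need checking with controls. But I am boiling everything and claiming nothing about function, so the ordinary reading applies. If a band near twice the chain mass appears in the mutant, is absent from the parent and vanishes with DTT, I will report the subunits as linked.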